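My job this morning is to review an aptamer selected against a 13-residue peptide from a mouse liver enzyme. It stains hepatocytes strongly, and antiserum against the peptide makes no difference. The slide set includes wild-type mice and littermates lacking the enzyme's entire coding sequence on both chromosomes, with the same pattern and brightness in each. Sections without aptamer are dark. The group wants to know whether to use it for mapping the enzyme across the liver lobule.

I would hesitate over a failed block if the aptamer might be reaching its target through a stretch of peptide that the antibodies leave bare. That explanation requires the target to be present, however. These sections stain just as brightly when the entire gene is gone, so an uncovered epitope on the enzyme cannot account for the signal. Testing binding to antibody-captured peptide would not change my decision. The ordinary interpretation stands, and I will record the staining as off-target and recommend a different probe for the mapping.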